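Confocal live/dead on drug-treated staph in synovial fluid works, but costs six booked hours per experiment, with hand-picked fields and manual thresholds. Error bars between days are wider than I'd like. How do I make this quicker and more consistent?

Automate field selection and thresholding first, since both cost time and add operator variation. Use a glass-bottomed multiwell plate with saved positions, perhaps five fields in each of three wells per condition, and hardware autofocus if available.

For aggregate measurements, try a 20× or 40× objective, 512 × 512 pixels, minimal averaging and short stacks at 2 µm steps. Fix laser power, gain and pinhole, and stagger staining so that each well waits about the same time. That could plausibly bring the booking down to two hours.

Analyse offline with a Fiji macro or BiofilmQ. Include untreated and killed controls each day, derive thresholds from them by one fixed rule, and report dead volume as a fraction of total stained volume. Try this on your existing images first: if the error bars shrink, thresholding was a major contributor.

If they don't, look to the cultures. Use one aliquoted pool of synovial fluid, and standardise inoculum and aggregation time. S. aureus aggregates can grow from microscopic to visible within hours, which may change killing, so add drug at the same size each day. Timing varies between labs, so check yours with a short time course. Treat each day as the replicate and compare treatments with that day's control, because extra fields won't remove variation between days.

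If you mainly need the amount of killing, use viable counts on dispersed samples and reserve confocal for a few key conditions. Some counts are worthwhile anyway, since propidium iodide reports membrane damage and can miss killing by other mechanisms.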